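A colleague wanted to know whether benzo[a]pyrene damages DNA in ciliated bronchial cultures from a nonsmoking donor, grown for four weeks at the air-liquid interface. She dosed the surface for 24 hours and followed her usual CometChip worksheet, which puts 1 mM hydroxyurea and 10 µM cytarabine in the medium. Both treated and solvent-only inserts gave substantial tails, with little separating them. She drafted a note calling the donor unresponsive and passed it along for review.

Repeat this with the inhibitors titrated downward, centering on 0.25 mM hydroxyurea and 2.5 µM cytarabine. Monolayers tolerate the worksheet amounts, but differentiated cultures accumulate damage from them, which can hide a response. Test 0, 0.125, 0.25, 0.5 and 1 mM basal hydroxyurea, with cytarabine at one hundredth of each, against vehicle and about 0.57 µg/cm² benzo[a]pyrene. Keep a noncytotoxic pair that reveals damage while controls stay near 20% tail DNA. The suggested center rests on limited evidence, so let this pilot decide before judging the donor.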